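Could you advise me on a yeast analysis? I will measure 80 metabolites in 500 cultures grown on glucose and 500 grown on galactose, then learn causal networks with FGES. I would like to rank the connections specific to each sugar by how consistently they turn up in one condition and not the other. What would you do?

A quick comparison of two single graphs could mistake sampling noise for a sugar effect, so use ordinary bootstrapping. Extra care is needed when group sizes differ, because shrinking the bigger group does not improve AUROC for its own edges. You have 500 cultures on each side, so there is nothing to shrink. Draw 500 with replacement from each condition, refit many times, and calculate each edge's glucose frequency minus its galactose frequency. Take your glucose candidates from the top of that one ranking and your galactose candidates from the bottom.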